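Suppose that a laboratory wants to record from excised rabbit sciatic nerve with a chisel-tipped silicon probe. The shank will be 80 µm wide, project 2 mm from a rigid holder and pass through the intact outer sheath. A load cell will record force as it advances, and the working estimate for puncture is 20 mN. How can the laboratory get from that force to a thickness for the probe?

Before puncture, the load cell reports a rising compression in the shank. The probe enters if that load reaches the penetration force F before the shank buckles.

For a column with modulus E and smallest second moment of area I, a small sideways deflection y under load P obeys EI·d⁴y/dx⁴ + P·d²y/dx² = 0. A bowed solution first becomes possible at

P = π²EI/(KL)²,

where L is the unsupported length and K depends on how the ends are held. With a clamped base, a tip that can pivot but cannot move sideways gives K = 0.7. A completely free tip, the worst case, gives K = 2.

These loads differ by (2/0.7)², or about eight. Since a rectangle of width w and thickness t has I = wt³/12, recovering that factor takes twice the thickness.

The customary choice is 0.7. However, thin shanks can buckle on sheathed tissue despite a severalfold margin calculated that way, as they do in excised feline ganglia. Whether nerve trunks behave likewise is unknown, so use K = 2 as a precaution and require P to be at least about 3F:

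π²Ewt³/(48L²) ≥ 3F,

t ≥ [144FL²/(π²Ew)]^(1/3).

With F = 0.020 N, L = 0.002 m, E = 169 GPa and w = 80 µm, the thickness rounds up to 45 µm. The pinned assumption would have allowed about 22 µm. Replace the estimated F with a measurement from a shank too stiff to buckle, preferably near the final dimensions, since thickness can raise the entry force.

The same equations let you test a thinner probe. Collect force and video from about ten insertions into fresh nerve at the intended angles. Bowing well under the pinned load calls for the K = 2 design. Bowing around that load calls for a new measurement of F with a stiffer shank, followed by resizing. Consistent entry calls for confirmation in nerves from other rabbits.

Without that test, specify about 45 µm for a 20 mN puncture force.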